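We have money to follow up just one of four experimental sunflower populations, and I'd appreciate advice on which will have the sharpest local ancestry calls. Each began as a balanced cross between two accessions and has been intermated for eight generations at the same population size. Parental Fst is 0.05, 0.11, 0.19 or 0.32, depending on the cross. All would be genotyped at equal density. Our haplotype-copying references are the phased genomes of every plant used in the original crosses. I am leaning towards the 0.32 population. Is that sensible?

Yes, go with that population. The detail that settles it is that your references are the actual parents.

I would hesitate if the ancestors were unobserved and had to be inferred through present-day relatives. Such panels can be about equally related to both ancestors, leaving the model unable to exploit even a large divergence. In that setting, it pays to measure how differently the panels relate to each source. In yours, the differences between the parents are directly available to the model. Your crosses also share their age, starting proportions and marker density, so higher Fst should translate into clearer calls.

Genotype the chosen population and apply your normal quality filters. Supply the parents from each accession as separate donor panels, and fit two ancestries, using the known breeding history for starting values. Then plot the ancestry probabilities along each chromosome. Expect some uncertainty around crossovers and wherever the accessions share haplotypes, and mark those stretches before the follow-up work. You do not need to search for additional donors.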